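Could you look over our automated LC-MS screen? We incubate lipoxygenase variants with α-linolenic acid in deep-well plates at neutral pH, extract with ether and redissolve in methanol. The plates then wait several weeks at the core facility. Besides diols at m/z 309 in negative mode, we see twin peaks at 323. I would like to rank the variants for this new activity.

Such twins can form while the plates wait. Unlike leukotriene A4, the 15,16-epoxytriene apparently can survive 30 minutes in neutral lysate plus ether extraction. Methanol slowly opens it into two equally abundant 9-methoxy-16-hydroxy artifacts of mass 324, matching your ions.

Before ranking anything, split a new extract between methanol and dry acetonitrile, and measure both immediately and after storage at −80°C. Twins growing only in methanol indicate surviving epoxide, so count them with its hydrolysis diols. Run this check because the evidence for survival is indirect and comes from one enzyme system.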